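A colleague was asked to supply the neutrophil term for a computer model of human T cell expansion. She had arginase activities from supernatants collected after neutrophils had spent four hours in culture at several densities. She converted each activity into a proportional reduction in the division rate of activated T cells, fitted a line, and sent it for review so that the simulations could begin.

The term probably has the wrong sign. Four-hour supernatants can promote division even when rich in arginase, because a small stimulatory factor emerges within minutes, while arginine depletion prevails only after some 48 to 72 hours of conditioning. Fit the term to conditioning time and density instead. Measure proliferation relative to activated controls using harvests at half an hour and one, two and three days, with and without arginase blocked throughout. Take stimulation from the blocked cultures and suppression from the difference. Estimate the crossover from those data, since its timing is only thinly established.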